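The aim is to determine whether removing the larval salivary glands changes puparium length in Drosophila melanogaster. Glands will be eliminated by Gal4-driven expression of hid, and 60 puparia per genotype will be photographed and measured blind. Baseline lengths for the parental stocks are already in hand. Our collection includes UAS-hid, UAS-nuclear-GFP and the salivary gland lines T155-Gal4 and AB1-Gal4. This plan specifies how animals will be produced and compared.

The conventional choice would be a catalogued gland driver, but that would leave nothing to measure. T155, AB1, C147 and 34B all fail to yield surviving larvae with hid, presumably owing to activity in vital tissues.

We will therefore obtain GawB-derived hsp70-Gal4 and rely on its constitutive gland expression, applying no heat shock. After verifying gland-only nuclear GFP in all three instars, we will generate offspring carrying the driver, hid and the reporter. Controls will lack hid. Both groups will develop at 25°C on fresh, continually moist paste containing approximately equal parts dry yeast and water. Any vial reaching 30°C will be excluded, because heat can induce Gal4 outside the glands. Ablation will be accepted when glands are undetectable, control glands are clear, and no other nuclei fluoresce.

Because the yield is unknown, a pilot will estimate the pupariating fraction p. We will start at least 60/p hatchlings, taking p at its lower confidence limit. Lengths will be compared with vial as a random effect, and survival will be reported alongside them.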